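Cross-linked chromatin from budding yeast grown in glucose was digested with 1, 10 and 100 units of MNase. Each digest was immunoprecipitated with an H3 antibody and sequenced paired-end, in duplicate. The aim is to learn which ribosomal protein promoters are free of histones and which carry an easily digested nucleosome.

Each read pair records DNA that survived digestion while attached to histone. Stable nucleosomes yield about 150 bp. Fragile ones are cut internally even at 1 unit, so they yield shorter pieces, which further digestion destroys. Three consequences follow.

First, a 140–200 bp profile excludes those pieces, making occupied promoters look empty.

Second, short pieces may be only a few percent of the library, so an all-size profile buries them. Therefore, take the 1-unit fragments under 140 bp and scale them to their own total: CPM = local short count × 1,000,000 / all short fragments in that digest. Call candidates there, requiring five fragments. Because stable nucleosomes also shed pieces, keep candidates that overlap no ordinary nucleosome or exceed the separately normalized 140–200 bp signal at least fourfold.

Third, fragile signal must fade. Normalize the other digests likewise, regress log2(short CPM + pseudocount) on log2(units), and remove the slopes' GC trend. Strongly negative slopes within 200 bp upstream of a start site identify the promoters sought, although they cannot measure absolute occupancy.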